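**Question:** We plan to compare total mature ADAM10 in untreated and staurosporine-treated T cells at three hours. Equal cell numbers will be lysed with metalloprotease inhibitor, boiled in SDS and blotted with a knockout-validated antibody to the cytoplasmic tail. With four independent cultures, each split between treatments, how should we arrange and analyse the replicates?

**Best answer:** Replicates help only if your single antibody sees its target equally well in both states. A covered site reads as missing protein, much as aggregated proteins can seem to lack a lipid anchor, probably because clumping buries it.

On intact apoptotic T cells, the ADAM10 antibody 11G2 nearly stops staining, probably because exposed phosphatidylserine draws its site against the membrane. That clone alone cannot compare their surface abundance with that of live cells.

Such obstruction needs a folded protein in a membrane, however, and boiling in SDS leaves neither. Run each pair in adjacent lanes, keep exposures in the linear range, normalise to total protein and analyse the four treated-to-untreated log ratios as usual.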